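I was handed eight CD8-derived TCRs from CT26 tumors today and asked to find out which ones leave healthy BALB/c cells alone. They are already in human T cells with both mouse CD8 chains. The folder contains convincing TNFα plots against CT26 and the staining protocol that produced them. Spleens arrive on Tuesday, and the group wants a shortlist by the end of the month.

What would a negative mean if I copied that protocol? Very little. Splenocytes probably display less antigen than CT26, perhaps enough to release granules but too little for much cytokine. I could get near-baseline TNFα from a self-reactive receptor and shortlist it. So CD107a has to lead, with TNFα beside it.

I need the CD107a antibody present from the moment the cells meet, brefeldin A and monensin at one hour, and staining at five. I'll dye the splenocytes, use both fresh and cultured ones, and gate on live, undyed human cells with mouse TCRβ and CD8. Medium, CT26 and several irrelevant TCRs will be my controls. I also want a known peptide titrated with its matching TCR, since a saturating dose says nothing about sensitivity.

I won't inherit the TNFα fold-change cutoff. Each marker gets its own threshold, which is the higher background (own TCR in medium or irrelevant TCRs on matched targets) plus three negative-control standard deviations. Reproducibly crossing either means self-reactive. Double negatives make a provisional shortlist if the controls work.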